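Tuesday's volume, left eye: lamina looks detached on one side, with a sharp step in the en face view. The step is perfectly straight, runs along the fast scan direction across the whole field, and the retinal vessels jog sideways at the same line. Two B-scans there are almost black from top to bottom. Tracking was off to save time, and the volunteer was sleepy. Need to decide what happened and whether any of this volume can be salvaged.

This is almost certainly a blink with an eye movement. The black B-scans mark lid closure, and the eye reopened in a different position. A real laminar detachment wouldn't displace retinal vessels or follow a scan line across the field.

To confirm, check whether Bruch's membrane also jumps there, and compare with another volume or an orthogonal scan.

Keep the original, discard the dark frames and any distorted neighbours, and treat the two sides as separate blocks. Their B-scans remain usable for local measurements. The blocks can be registered to a fundus image and aligned axially, but don't interpolate across the gap or score defects there.

For whole-lamina measurements, rescan with tracking on and the volunteer rested, asking for a blink just beforehand.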